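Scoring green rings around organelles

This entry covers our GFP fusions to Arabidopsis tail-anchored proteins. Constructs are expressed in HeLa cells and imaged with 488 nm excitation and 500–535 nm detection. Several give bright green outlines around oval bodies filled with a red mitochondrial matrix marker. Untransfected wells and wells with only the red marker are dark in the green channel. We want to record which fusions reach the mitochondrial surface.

In cells with chloroplasts, autofluorescence can draw a green outline that mimics an envelope protein, and lifetime or spectral measurements must identify it as GFP first. HeLa cells have no chloroplasts, and a protein's plant origin does not bring that background with it. Score these rings by ordinary colocalization.

1. Keep the power, gain and display range used for the control wells, so that their dark green channel remains a valid baseline.
2. Choose cells with modest expression, because excess fusion protein can spill into other membranes.
3. Acquire green and red sequentially and below saturation, to limit crosstalk and preserve the intensity profiles.
4. Draw line profiles across several mitochondria per cell. Green peaks flanking the red matrix indicate a peripheral location.
5. Compare with an outer membrane marker in independent transfections, because nearby endoplasmic reticulum can also border mitochondria.
6. Record consistently matching fusions as localized to the mitochondrial periphery. Add a protease protection assay if the particular membrane matters, since ordinary confocal imaging cannot resolve the inner from the outer one.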